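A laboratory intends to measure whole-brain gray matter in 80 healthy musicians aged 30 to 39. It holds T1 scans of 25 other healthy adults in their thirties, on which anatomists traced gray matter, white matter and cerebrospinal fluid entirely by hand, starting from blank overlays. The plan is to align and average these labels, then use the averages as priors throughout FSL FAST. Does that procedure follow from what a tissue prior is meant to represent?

Average the tracings and use them as planned. The justification follows from how each label arises.

Let Lᵢ(x) be 1 if aligned brain i is labeled as a given tissue at position x, and 0 otherwise. Write it as true membership plus error, Lᵢ(x) = Tᵢ(x) + eᵢ(x). The prior is then

P(x) = (1/25) ΣLᵢ(x) = mean T(x) + mean e(x).

The first term is the tissue frequency we want. In the second, errors that vary between brains tend to cancel, while shared errors remain.

That remainder becomes a concern when the labels come from FAST initialized with MNI priors. Such segmentations match manual work worse than prior-free ones, and some of their error travels through the average into later segmentations.

Here every label began on a blank overlay. The error term can contain tracing and alignment imperfections, but nothing from MNI seeding. The traced adults also share the musicians' age band. Register the averages to each musician, supply them with `-A` and the transform with `-a`, and run with `-P`.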